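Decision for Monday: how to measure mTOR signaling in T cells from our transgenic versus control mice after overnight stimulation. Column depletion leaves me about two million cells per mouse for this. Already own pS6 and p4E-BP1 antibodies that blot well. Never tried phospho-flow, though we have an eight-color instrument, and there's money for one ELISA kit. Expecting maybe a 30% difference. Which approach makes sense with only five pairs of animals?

Go with Western blots on Monday. Your antibodies already work, and two million cells should give enough lysate for duplicate lanes. I'd skip the ELISA, which buys one target and won't reduce mouse-to-mouse variation.

- Process each pair together, saving about 100,000 cells to check purity and viability. Stain for CD3, CD4, CD8 and, on a B6 background, NK1.1, since immature NK cells can escape depletion and their numbers may differ by genotype. Use spare control cells for unstimulated and inhibitor controls, such as 250 nM Torin 1 for the final hour. Rapamycin only partly suppresses p4E-BP1.
- Wash quickly in cold PBS and lyse with phosphatase and protease inhibitors. Load about 300,000 to 500,000 cell equivalents per lane on a 15% gel, with pairs adjacent.
- Include a dilution series, because saturation easily hides a 30% change. Normalize to a total protein stain, and put the ELISA money toward total S6 and 4E-BP1 antibodies.
- Average the duplicates, then analyze log ratios across the five pairs, with pS6 as the primary endpoint. You'll have good power only if those ratios vary by about 15% or less, so a negative result may be inconclusive.

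Phospho-flow becomes the better choice if purity differs by genotype, or if you need to distinguish fewer responding cells from less signal per cell. Pilot pS6 on leftover splenocytes, using formaldehyde fixation and cold 90% methanol, before committing experimental animals to it.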